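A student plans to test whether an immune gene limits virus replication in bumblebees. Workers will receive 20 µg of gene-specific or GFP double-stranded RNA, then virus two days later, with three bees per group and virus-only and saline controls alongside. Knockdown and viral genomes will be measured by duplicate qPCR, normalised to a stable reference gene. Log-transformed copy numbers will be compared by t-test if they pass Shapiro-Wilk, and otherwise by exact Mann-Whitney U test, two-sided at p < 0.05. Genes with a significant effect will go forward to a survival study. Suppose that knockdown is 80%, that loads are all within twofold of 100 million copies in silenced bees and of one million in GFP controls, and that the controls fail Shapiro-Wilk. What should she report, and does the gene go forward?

She should report a roughly hundredfold higher viral load after 80% knockdown, with U = 0 and p = 0.10. Under her rule, the gene does not go forward.

Failing Shapiro-Wilk sends her to Mann-Whitney. Three bees per group allow only 20 rank arrangements, so even complete separation gives a two-sided p of 2/20. Significance is impossible, and qPCR duplicates add no independent observations. A t-test on the logs would be clearly significant, but switching afterwards would break her plan.

She should show all six values, describe the effect as strongly suggestive, and repeat with perhaps eight bees per group and a prespecified test before discarding the gene.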